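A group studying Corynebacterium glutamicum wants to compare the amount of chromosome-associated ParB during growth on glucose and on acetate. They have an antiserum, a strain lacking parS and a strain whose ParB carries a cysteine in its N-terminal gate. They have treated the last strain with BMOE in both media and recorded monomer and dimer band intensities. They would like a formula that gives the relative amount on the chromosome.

Begin with what makes a band. Divide ParB into four fractions that sum to one: associated and closed (a), associated and open (b), free and closed (c), and free and open (d). The quantity wanted is a + b. BMOE captures closed gates with some efficiency e, so, ignoring background, the dimer fraction is e(a + c).

This tracks association only if b and c are small, or otherwise vary predictably. In Bacillus subtilis cells with normal CTP hydrolysis, b is apparently large, and dimer is barely detectable even with all parS sites present. Blocking hydrolysis makes closure largely independent of parS and increases c. Neither case lets us solve for a + b. Whether C. glutamicum behaves likewise needs its own test, comparing cross-linking with and without parS.

We therefore need a signal that depends on contact with DNA, which chromatin immunoprecipitation provides.

1. Fix cells carrying hydrolysis-proficient ParB with formaldehyde, shear the DNA, save an input sample and precipitate with the antiserum. Process the strain lacking parS alongside them in both media.
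2. Run qPCR at each parS site, its flanks and a distant locus. With doubling in each cycle, recovery is R = f × 2^(Ct of input − Ct of precipitate), where f is the amount of lysate saved as input divided by the amount used for precipitation.
3. Subtract the recovery in the strain lacking parS to obtain the specific signal at each locus.
4. Because the same amount of protein can form a tall peak or a broad one, obtain totals by sequencing. Scale to a spike-in, subtract background and sum across entire enriched regions, setting the windows from the observed profiles.
5. Divide the acetate sum by the glucose sum. This ratio is relative occupancy and gives no molecule count.
6. Check its direction by imaging the fraction of fluorescent ParB in foci.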